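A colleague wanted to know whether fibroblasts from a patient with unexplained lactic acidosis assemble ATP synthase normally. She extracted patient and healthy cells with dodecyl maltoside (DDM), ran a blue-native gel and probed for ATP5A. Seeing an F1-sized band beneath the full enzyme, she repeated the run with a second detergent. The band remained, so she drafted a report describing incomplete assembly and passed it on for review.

This report could blame the cells for damage done during the assay. Coomassie G-250, the dye in blue-native gels, can itself detach F1 from Fo, and the released piece looks like an assembly intermediate. Both runs contained the dye, so the second detergent did not exclude this.

She should make high-resolution clear-native PAGE her primary measurement. That means preparing fresh extracts at matched DDM-to-protein ratios, adding glycerol and Ponceau S, and omitting Coomassie everywhere. She can separate 5–10 µg on a 3–12% gel at 4°C. A starting cathode buffer is 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, with 50 mM bis-tris-HCl at the anode, both near pH 7.0. Dividing ATP5A signal near 610 kDa by the lane total gives a semi-quantitative assembled fraction.

Evidence for the artefact is qualitative, and only some samples are affected, so her existing blots cannot be corrected. She should run one extract both ways. If F1 appears only with Coomassie, it probably formed after extraction.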